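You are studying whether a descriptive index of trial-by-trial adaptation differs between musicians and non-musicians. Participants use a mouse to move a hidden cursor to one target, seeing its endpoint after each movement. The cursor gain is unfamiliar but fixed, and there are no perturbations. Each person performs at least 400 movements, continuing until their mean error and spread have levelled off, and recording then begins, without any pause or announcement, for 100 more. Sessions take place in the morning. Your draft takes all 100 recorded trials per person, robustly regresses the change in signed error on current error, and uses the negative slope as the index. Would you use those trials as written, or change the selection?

Our main worry with a slope like this would be that it mixes initial learning with trial-to-trial behaviour. While someone is discovering the gain, their errors drift towards zero, and that shared trend makes successive errors look alike. If musicians settled faster, we could get a group difference from that alone. Here, though, the unrecorded movements absorb that phase, since everyone does at least 400 and continues until both mean and spread have levelled off.

We should ask whether the stopping rule leaves a mark. Someone could qualify during a luckily steady stretch, but those trials are not analysed, and any carryover into the next 100 should be brief. People will have had different amounts of practice, which is the reasonable price of comparing them all at a plateau.

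Then comes the move into recording. A break or announcement could bring forgetting or renewed effort, giving us a reason to drop the opening trials, but participants experience neither. The gain and target stay the same, and nothing singles out the closing trials as fatigued. We get 99 successive pairs, with robust fitting limiting the influence of occasional slips. Trimming would cost precision, and selecting by error size would distort the relationship we are estimating.

Finally, current error appears on both sides of the regression, so independent noise alone gives an index near one. At a plateau, the index is roughly one minus the lag-one autocorrelation, and it reflects the mix of noise as well as correction. That would matter if we claimed a pure learning rate, but our aim is descriptive, and choosing different trials would not remove it. The small finite-sample bias should be similar across groups with equal trial counts.

We should use all 100 recorded trials per person as written. We can be confident that this selection suits a descriptive comparison of steady-state behaviour between musicians and non-musicians.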